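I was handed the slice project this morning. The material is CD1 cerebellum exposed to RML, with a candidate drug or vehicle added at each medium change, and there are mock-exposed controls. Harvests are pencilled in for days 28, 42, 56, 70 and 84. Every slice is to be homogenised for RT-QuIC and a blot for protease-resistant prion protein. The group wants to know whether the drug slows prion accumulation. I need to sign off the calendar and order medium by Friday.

My first thought is whether twelve weeks is long enough for wild-type tissue. It would be too short if I were scoring rescue of neurons, because their loss trails prion accumulation by a couple of months, and I would need comparisons on days 140–168. But all these slices are going into assays of prion load, so that lag has no bearing on the question.

I expect load to rise roughly tenfold every eleven or twelve days and flatten at around week eleven. The proposed harvests cover both the rise and the likely plateau, so I will keep them.

I will measure seeding activity by endpoint dilution, normalise it to total protein, and compare the log10 time courses for drug and vehicle. The blots will give me a cross-check, since the two measures can diverge late. I will also check that drug carried over into the assay does not inhibit RT-QuIC.

Twelve weeks of three 1 mL feeds comes to 36 mL per insert, plus overage. I can sign off the calendar as written.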